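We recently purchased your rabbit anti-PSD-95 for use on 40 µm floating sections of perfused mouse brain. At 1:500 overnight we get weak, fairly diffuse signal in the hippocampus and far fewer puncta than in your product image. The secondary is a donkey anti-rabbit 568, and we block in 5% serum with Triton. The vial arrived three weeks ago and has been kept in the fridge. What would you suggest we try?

The most likely cause is that fixation is masking the epitope. PSD-95 sits in a densely packed structure that antibodies enter poorly after formaldehyde crosslinking, so weak, diffuse staining is common in perfused brain. Three weeks in the fridge is unlikely to have harmed the antibody, and your secondary and block sound suitable.

I would try the following, in this order:

1. Add antigen retrieval to your existing sections. Compare 10 mM sodium citrate, pH 6, at 80°C for 30 minutes with pepsin at about 1 mg/ml in 0.2 M HCl at 37°C for 2, 5 and 10 minutes. Pepsin is often particularly effective for postsynaptic proteins, but it makes sections fragile and can damage other epitopes. Wash thoroughly before blocking.

2. Give the antibody longer to penetrate. Use 48 to 72 hours at 4°C with gentle agitation and 0.3% Triton, comparing 1:250 with 1:500. More antibody without retrieval may only raise the haze.

3. Check the imaging. Use a confocal with a 63x or 100x oil objective, and look at single planes in CA1 stratum radiatum within the top few microns. These puncta blur together at low magnification or in thick projections.

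4. Fix the next animals more lightly. After perfusion with 4% PFA, limit postfixation to 1 to 2 hours. If necessary, use fresh-frozen cryostat sections fixed for 10 minutes in cold methanol, which avoids crosslinking at some cost to morphology.

For the quickest answer, run untreated, citrate and pepsin sections from one brain together, with a no-primary control. Puncta appearing after retrieval confirm masking, while puncta confined to the surface point to limited penetration. Success should look like dense, fine puncta in the neuropil, with relatively dark pyramidal cell bodies.

If neither retrieval nor lighter fixation helps, please send us the lot number, fixation times and an image, so we can compare your conditions with those behind the product image and investigate the vial.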